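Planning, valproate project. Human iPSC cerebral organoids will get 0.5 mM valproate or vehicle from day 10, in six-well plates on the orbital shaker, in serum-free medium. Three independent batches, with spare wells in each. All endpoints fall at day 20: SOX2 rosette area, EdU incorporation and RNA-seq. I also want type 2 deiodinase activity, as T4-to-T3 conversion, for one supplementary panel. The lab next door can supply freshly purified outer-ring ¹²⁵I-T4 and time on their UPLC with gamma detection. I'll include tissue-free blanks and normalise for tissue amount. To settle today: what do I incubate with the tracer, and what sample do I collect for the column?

The easy version is to add tracer to living organoids and inject their medium a day later. That spares the tissue and gives a small signal time to accumulate. But the panel will say type 2 deiodinase activity, so I need a change in labelled T3 to mean a change in that enzyme.

Spontaneous breakdown of the tracer doesn't worry me much, since it is freshly purified and my tissue-free blanks will show any background T3 or iodide. Type 1 deiodinase could make the same products, but I expect very little in early neural tissue, and it handles nanomolar T4 poorly. Valproate may also shrink the organoids, which normalising to protein should cover.

What I can't dismiss is everything between the medium and the enzyme. T4 must come off any albumin in my supplement, penetrate the organoid and cross membranes, and the T3 must survive and get back out. Developing neural tissue tends to be rich in type 3 deiodinase, which destroys both substrate and product. Ten days with a histone deacetylase inhibitor could plausibly shift that enzyme or the transporters, lowering medium T3 with type 2 untouched. The column would reveal reverse T3 and T2, and RNA-seq might hint at altered transport, but neither would give me back the rate I want. Breaking the cells removes transport and lets me swamp type 3 with cold T3. The cost is tissue, and I have spare wells.

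So I'll pool washed day-20 organoids by condition within each batch, sonicate them cold in phosphate-EDTA buffer, and incubate equal protein at 37°C for about three hours with tracer, 1 nM T4, 20 mM DTT and 1 µM unlabelled T3. I'll stop with methanol, spin, and inject the cleared reaction supernatant, diluted to suit the column. One parallel tube per pool gets 100 nM cold T4, which should largely suppress genuine type 2 conversion of the tracer. I'm confident about specificity, though only moderately sure that organoids this young will give a strong peak.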